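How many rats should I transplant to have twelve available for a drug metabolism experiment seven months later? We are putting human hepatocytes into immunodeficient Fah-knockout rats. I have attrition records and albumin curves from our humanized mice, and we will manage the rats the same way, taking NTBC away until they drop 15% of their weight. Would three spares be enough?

With that rescue rule, you could lose nearly all of them. Rat weight is an unreliable guide to liver damage, so NTBC comes back too late.

Put rescue on the calendar, even if you only reduce the drug. Beginning one week before grafting, alternate 0.2 mg/L for seven days with 5 mg/L for four. Never stretch the low phase, since nine days can kill around half. Weight loss or illness still justifies earlier rescue.

The regimen rests on little data. Verify tolerance in untransplanted animals, then size your cohort from pilot survival and engraftment.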